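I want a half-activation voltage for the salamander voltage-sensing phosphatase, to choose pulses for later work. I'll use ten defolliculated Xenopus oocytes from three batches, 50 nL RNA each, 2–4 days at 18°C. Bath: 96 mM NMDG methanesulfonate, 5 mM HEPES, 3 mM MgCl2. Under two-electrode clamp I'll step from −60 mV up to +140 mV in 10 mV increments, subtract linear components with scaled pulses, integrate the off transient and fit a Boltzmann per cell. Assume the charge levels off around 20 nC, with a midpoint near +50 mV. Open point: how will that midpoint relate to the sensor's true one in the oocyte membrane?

Going through the bath, I see NMDG and methanesulfonate suppressing ionic currents, HEPES doing little besides buffering, and magnesium screening surface charge about as much as the usual divalents. However, chloride is only 6 mM, which matters to a bare Ag/AgCl reference. Zeroing in ordinary saline and then switching could introduce roughly 60 to 70 mV of error. Zeroing in the recording solution or using KCl agar bridges, as is normal, leaves only a few millivolts.

Defolliculation and incubation mainly affect leak and expression. Moving 20 nC over roughly 10 ms gives 2 µA, or about 1 to 2 mV across a typical series resistance, and that error fades as the transient ends.

Subtraction could remove real charge if the scaled pulses activated the sensor, but with a midpoint 110 mV above holding, small pulses near or below −60 mV should move very little. The plateau also anchors the fit.

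I therefore expect +50 mV to match the true midpoint in this bath within roughly several millivolts, with the reference zeroed as above and steps long enough for the transient to finish. You can use it to choose your pulses.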